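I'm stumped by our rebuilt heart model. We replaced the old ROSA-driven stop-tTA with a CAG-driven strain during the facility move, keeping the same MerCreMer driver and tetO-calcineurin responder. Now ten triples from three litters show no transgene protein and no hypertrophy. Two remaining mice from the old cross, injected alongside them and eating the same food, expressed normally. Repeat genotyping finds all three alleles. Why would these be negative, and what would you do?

My best bet is that the new stop-tTA strain doesn't work in this cross. Even with a stronger promoter like CAG, failed excision or tTA expression can leave the responder silent. Your old mice largely clear the tamoxifen, food and shared lines.

I'd return to the ROSA strain. Breed or freeze sperm from any remaining carriers, or reorder them now, and confirm expression in a few triples before expanding.

Meanwhile, check the stock number and sequence the transactivator, since many genotyping assays also detect rtTA, which needs doxycycline to turn on. If it is rtTA, give a few already injected triples doxycycline (625 mg/kg chow) and blot for protein after one to two weeks.

If it really is tTA, test heart for stop excision and tTA mRNA to locate the failure. Poor excision may justify another tamoxifen course, while excision without transcript suggests a silenced CAG transgene.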